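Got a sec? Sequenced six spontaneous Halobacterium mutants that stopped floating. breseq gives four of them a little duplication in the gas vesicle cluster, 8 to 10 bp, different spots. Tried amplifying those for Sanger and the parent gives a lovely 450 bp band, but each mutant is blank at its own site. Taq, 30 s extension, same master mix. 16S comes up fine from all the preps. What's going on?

My bet is that those are IS element insertions. Halobacterium's ISH elements often knock out gas vesicle genes, and several duplicate about 8 to 10 bp of their target. Short reads can't span the element, so you may be seeing only the duplication. An extra 1 to 2 kb would defeat a 30 s Taq extension, which explains why each mutant fails at its own site while 16S works.

Rerun with a 3 min extension and the parent alongside, ideally using a polymerase suited to long, GC-rich templates, with GC buffer or 3 to 5% DMSO. I'd expect bands around 1.5 to 2.5 kb. Sanger both ends and search ISfinder to identify the element. You should find one copy of the duplication on each side.

You can check right now in breseq's unassigned new junction evidence. Look for two junctions at each site, joining it to opposite ends of a repeated element, or BLAST the clipped read tails. Annotating the ISH copies in your reference helps breseq call these properly.

If the longer PCR stays blank, pair each flanking primer with an outward-facing primer in the suspected element. If only one junction amplifies, consider a rearrangement and use long reads.

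Check the other two mutants for junctions and missing coverage too. In NRC-1, the main gvp cluster sits on plasmid DNA that is prone to deletion.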